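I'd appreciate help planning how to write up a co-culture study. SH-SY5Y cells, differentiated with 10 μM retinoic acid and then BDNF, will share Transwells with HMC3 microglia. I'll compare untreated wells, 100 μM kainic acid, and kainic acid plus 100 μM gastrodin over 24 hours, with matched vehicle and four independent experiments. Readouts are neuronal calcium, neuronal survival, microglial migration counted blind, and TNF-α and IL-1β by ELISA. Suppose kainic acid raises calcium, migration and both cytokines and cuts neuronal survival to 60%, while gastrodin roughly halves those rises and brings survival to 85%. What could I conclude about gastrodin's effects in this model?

What would I see if gastrodin did nothing useful? Calcium, migration and cytokines should stay near their kainic acid values, with survival around 60%. To get your result instead, something would have to imitate protection across several physically different measurements.

My first thought is general toxicity. The ELISAs report cytokine accumulated in the medium, and migration counts depend on how many microglia are alive and mobile, so fewer healthy microglia could lower both. But halving the rises would take substantial damage, which is unlikely with 100 μM of this generally well-tolerated glucoside and fits poorly with improved neuronal survival. A microglial viability count and gastrodin-only wells would document that, though I would not expect them to overturn the result.

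Could the compound distort the signals? If calcium is read by fluorescence and survival by dye reduction, quenching or direct reduction could matter. Gastrodin, however, has essentially no visible absorbance, and its phenolic oxygen is tied up in the glycosidic bond, making it a poor reductant. Neither effect would explain fewer counted microglia, so I would dismiss interference as the explanation.

Then I ask which cell responds first. Both drugs reach both compartments. Protected neurons could release fewer injury signals and so provoke microglia less, or quieter microglia could injure neurons less. Either could produce this entire pattern, which limits the mechanistic claim while leaving the protection intact.

I would write that gastrodin partially protects differentiated SH-SY5Y cells from kainic acid in HMC3 co-culture, raising survival from 60% to 85% and roughly halving the increases in neuronal calcium, microglial migration, TNF-α and IL-1β. That prevents about three-fifths of the cell loss and supports neuroprotection with a reduced inflammatory response in this model. To claim that the protection works through microglia, I would also need a comparison with neurons cultured alone.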